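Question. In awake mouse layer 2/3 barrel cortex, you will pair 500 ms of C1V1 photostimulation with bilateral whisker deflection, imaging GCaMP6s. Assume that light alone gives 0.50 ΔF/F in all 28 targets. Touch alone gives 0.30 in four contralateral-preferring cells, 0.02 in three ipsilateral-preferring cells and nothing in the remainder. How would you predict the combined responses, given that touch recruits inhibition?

Model answer. The population contains a small, distinct subgroup, and any overall estimate mostly reflects the commonest members. Thus yeast with poorly protected chromosome ends can grow normally while a minority of cells produces most mutations.

An overall inhibition allowance would reflect the 24 poorly driven neurons. If the other four escape suppression, it would underestimate them by its full amount.

On the limited evidence available, they do escape net suppression: well-driven cells match the linear sum on average, while untuned and ipsilateral-preferring cells fall about 0.1 short. I would predict 0.80 for the contralateral cells, 0.42 for the ipsilateral cells and 0.40 for the remainder, then calibrate each class's shortfall with interleaved light, touch, combined and blank trials.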